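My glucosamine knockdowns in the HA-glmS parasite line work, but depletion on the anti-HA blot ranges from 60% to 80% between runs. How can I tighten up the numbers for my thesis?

A range of 60% to 80% is normal for glmS measured by western blot, and is fine for a thesis. Report at least three independent experiments as individual points with the mean and standard deviation, each normalised to its own untreated control. If you already have those, you can write it up as depletion relative to the untreated tagged line. To quote a percentage of wild type, also compare with the parent using an antibody against the native protein (or RT-qPCR as a proxy), since the cassette itself may shift expression at some loci.

If you're running more anyway, the blot is the likeliest source of scatter. Load the untreated sample at 100%, 50%, 25% and 12.5% to check linearity, use fluorescent detection if available, and normalise to a parasite protein such as aldolase. Running your existing lysates together on one gel is the quickest test, since the numbers will converge if the spread is technical.

Any remaining variation probably comes from parasite stage, followed by dosing. Synchronise to a window of about four to six hours, add glucosamine at the same age, and check a smear at harvest. Use aliquots of one stock at your established dose, commonly 2.5 mM. Going higher can delay growth and add variation, so keep a treated parental or inactive M9 control alongside.

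Where possible, take the blot sample from the same culture that you use for the phenotype, so that each result has its own measured depletion.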